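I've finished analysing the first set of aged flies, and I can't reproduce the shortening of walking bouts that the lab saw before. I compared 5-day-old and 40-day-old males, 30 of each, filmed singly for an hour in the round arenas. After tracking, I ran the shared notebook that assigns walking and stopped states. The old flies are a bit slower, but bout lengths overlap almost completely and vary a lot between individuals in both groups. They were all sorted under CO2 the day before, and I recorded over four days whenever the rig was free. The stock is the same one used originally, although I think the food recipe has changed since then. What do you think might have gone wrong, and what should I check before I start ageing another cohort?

My best bet is that variation between recording sessions is masking the effect, especially time of day, which strongly affects fly walking. I'd check these in order:

1. Plot each fly's median bout length against recording time and day, coloured by age. If either matters, include it in the comparison. Next time, run both ages together in a fixed window, such as one to three hours after lights-on.
2. Check whether the notebook refits states for each fly or has changed its smoothing, switching penalty or minimum bout length. Compare labels with video, use one model for both ages, and run the original data through it. If the old effect disappears, the analysis is responsible. If the labels flicker during steady walking and the notebook uses a Gaussian hidden Markov model, single outlying frames may be splitting bouts, so try outlier-tolerant Student's t emissions with a shared covariance and a fixed switching penalty, checking that real brief stops survive.
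3. Compare handling with the original protocol. CO2 effects can linger, especially in old flies, so allow two to three days' recovery and load by aspirator. Also match the acclimation period.
4. Compare food, temperature, mating status and survival. Your flies may be physiologically younger at 40 days, which a climbing assay on any spares would help test.

Also calculate a confidence interval for the age difference, using flies as replicates. Thirty per group only reliably detects about 0.75 standard deviations, so your result may be compatible with the original.

If nothing emerges, age the next cohort on both recipes and add a 50-day group.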